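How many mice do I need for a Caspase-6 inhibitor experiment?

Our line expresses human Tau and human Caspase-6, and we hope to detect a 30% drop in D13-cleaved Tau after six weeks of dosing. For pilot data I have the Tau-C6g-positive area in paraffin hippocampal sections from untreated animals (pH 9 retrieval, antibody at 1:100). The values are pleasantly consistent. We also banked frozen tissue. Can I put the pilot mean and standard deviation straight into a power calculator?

**Best answer:** Your endpoint is Tau-C6g on paraffin sections, under conditions in which it also stains wild-type mouse brain. Mouse Tau lacks the epitope, so your mean and standard deviation could describe nothing but an unknown cross-reacting target. An effective inhibitor might leave that signal untouched however many mice you dose. The evidence is qualitative and limited to one protocol, but you can check by staining wild-type sections.

Establish a usable endpoint by denaturing western blot first.

1. Homogenize the banked tissue in RIPA with protease and phosphatase inhibitors. Do the same for wild-type mice and mice expressing only human Tau.
2. Prepare a standard from about 200 ng of recombinant human Tau and 330 ng of active Caspase-6, incubated at 37°C for one and four hours. Save some Tau undigested.
3. Heat a lysate containing human Tau to 95°C for five minutes and spin it to remove endogenous caspases. Acetone-precipitate the supernatant, redissolve it in caspase buffer and digest 100 µg likewise.
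4. Separate these controls and about 20 µg of each lysate by SDS-PAGE. Probe overnight at 4°C with Tau-C6g, diluted to detect digested but not intact recombinant Tau. Use a light-chain-specific secondary, since mouse heavy chains run near Tau.
5. Probe duplicate blots for total Tau and with Tau12, which spans the cut. Losing Tau12 while retaining total Tau supports cleavage in the digests.

You need a Tau-sized band that is missing from wild-type brain and undigested Tau, and stronger than in Tau-only mice. If you get one, measure it within the linear range and use its between-animal variation for your calculation.

You may get none. The antibody can miss cleaved brain Tau, and this blot is unproven for cleavage in vivo. That outcome would be inconclusive, particularly with a negative brain digest, and you would need another validated endpoint before sizing the experiment.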